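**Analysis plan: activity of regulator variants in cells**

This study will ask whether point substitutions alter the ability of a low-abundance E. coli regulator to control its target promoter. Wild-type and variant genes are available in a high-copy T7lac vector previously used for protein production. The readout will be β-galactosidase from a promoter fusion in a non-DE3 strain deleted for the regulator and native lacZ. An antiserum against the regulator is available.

**Expression pilot.** We will use the production plasmids unchanged, because such vectors can provide IPTG-dependent expression above native levels without T7 RNA polymerase. Subcloning by default could add a week for no benefit. Each strain will receive 0, 3, 5, 10, 15, 100 or 1000 µM IPTG and be sampled at OD600 0.6. Immunoblot signal will be divided by total protein and expressed relative to a strain carrying the chromosomal gene.

**Dose selection and comparison.** We will choose a low dose giving reliably measurable wild type, then match each variant to that abundance. A shared dose could confound activity with expression. Reporter values will be compared with empty vector at the same IPTG concentration, and uninduced cultures will not count as protein-free. Unmatched variants will be compared only with others of similar abundance.

**Contingencies.** Precedent is limited, so doses will come from our pilot alone. Blots will not establish uniformity between cells. Undetectable or uninducible protein will trigger subcloning under a host-recognized promoter. Claims requiring native or lower abundance will need a tightly regulated low-copy or chromosomal construct.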